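Capture-SELEX is meant to find RNA switches by tethering many RNAs to a short strand and collecting those that a chemical releases. RNAs that fold over their docking sequence attach poorly and wash away, however well they switch. Whenever detection begins with recognition, a poorly recognised member can seem not to exist.

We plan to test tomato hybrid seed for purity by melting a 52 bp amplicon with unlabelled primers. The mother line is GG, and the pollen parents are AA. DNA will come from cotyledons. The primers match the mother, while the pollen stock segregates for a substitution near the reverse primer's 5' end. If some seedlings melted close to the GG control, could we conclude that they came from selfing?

This test also requires a strand to bind before anything can be counted.

| RNA selection | Seed test |
|---|---|
| RNA library | A seedling's two alleles |
| Tethering strand | Reverse primer |
| Buried docking sequence | Mismatched paternal site |
| Good switch overlooked | A allele overlooked |

The mechanisms differ. The paternal allele stays in the tube, but probably starts amplifying late and never catches up. True hybrids could thus be scored as selfed, and a good seed lot rejected.

Selfing would therefore be unproven. Not every 5' mismatch matters, but one can move a heterozygote's curve toward the homozygote of the fully matched allele, here GG. To decide:

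- Look for multiple heterozygote shapes in normalised and derivative plots.
- Repeat unusual samples, withholding calls that stay odd.
- Sequence about 500 bp with outside primers from odd seedlings, clear hybrids and apparent GG seedlings.
- If the primer site varies, switch markers, or move the primer and validate again.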